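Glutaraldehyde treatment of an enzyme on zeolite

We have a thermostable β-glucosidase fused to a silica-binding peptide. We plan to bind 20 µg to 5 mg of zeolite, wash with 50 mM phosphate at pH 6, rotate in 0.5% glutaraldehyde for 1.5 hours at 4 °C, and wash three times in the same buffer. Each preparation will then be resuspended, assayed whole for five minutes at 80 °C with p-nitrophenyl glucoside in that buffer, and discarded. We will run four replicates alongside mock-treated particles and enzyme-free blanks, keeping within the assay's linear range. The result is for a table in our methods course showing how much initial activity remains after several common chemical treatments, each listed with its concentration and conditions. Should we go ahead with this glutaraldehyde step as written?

Glutaraldehyde reacts with lysines wherever it can reach them, so it may modify the silica-binding peptide as well as the enzyme, while also crosslinking neighbouring molecules. Activity could fall through chemical damage, restricted substrate access or altered binding during the washes. Your table asks only how much remains after a stated treatment, so even a large loss is a valid entry, and you need not separate those causes.

Release from the zeolite at 80 °C could be more misleading, because crosslinked enzyme may stay attached while mock-treated enzyme comes off. However, you assay the whole suspension once and discard it, so anything released during the assay still contributes. The mock particles also account for ordinary losses during rotation and washing.

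The zeolite can exchange ions and adsorb small molecules, and it scatters light. The same mass is present in both arms, and 50 mM phosphate should limit pH shifts, so I would expect these effects to be largely shared. Glutaraldehyde can turn protein yellow, which enzyme-free blanks would miss, but 20 µg should contribute little beside a healthy nitrophenol signal. Phosphate has no amines to consume the reagent, and although the reaction is slower at pH 6 and 4 °C, those are simply the conditions you will list.

The point I cannot quite dismiss is that porous zeolite may hold some glutaraldehyde through the washes and release it on heating. With no quench, this and any protein-bound aldehyde could keep reacting during the assay, making the initial activity look lower than it was. Three washes and a five-minute assay should keep the effect small, though that depends on the zeolite. Substantial continuing inactivation would show as product formation slowing with time. Adding glycine or borohydride would introduce further chemistry and change the treatment you are reporting.

I am fairly confident the step is fit for your table, so yes, go ahead as written. Just make sure that your linear range includes linearity over the five minutes for the treated particles themselves, and report their activity as a percentage of the mock.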